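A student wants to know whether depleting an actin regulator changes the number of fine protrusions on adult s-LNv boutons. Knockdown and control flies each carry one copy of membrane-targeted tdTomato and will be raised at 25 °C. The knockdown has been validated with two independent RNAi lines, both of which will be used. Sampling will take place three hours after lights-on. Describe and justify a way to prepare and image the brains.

Model answer. Off-target RNAi is the familiar concern, but the two independent lines already provide a test for it.

The less obvious issue is that the phenotype lies wholly in delicate structures that must survive until they are imaged. If preparation removes such structures from every sample, a group that had many comes to resemble a group that had few, however healthy the larger parts appear.

With routine fixation and staining, the controls could thus look as bare as a knockdown with a real defect, and the regulator would be wrongly judged dispensable. The thin filopodia of s-LNv boutons are lost on fixation even though arbor shape persists. Poor stabilisation of slender membrane is the probable reason.

The student should therefore record native tdTomato in freshly dissected, unfixed brains. Each is dissected singly in physiological saline and attached to poly-lysine-coated glass with its posterior surface facing a water-immersion objective. Fast, low-power stacks should be finished within about 15 minutes, a starting limit to be adjusted by watching for beading or swelling in a pilot. Genotypes are alternated within the sampling window, and filopodia are scored blind, separately from boutons, with the brain as the replicate. Reporter dose and temperature must stay matched, as each may itself influence remodelling.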